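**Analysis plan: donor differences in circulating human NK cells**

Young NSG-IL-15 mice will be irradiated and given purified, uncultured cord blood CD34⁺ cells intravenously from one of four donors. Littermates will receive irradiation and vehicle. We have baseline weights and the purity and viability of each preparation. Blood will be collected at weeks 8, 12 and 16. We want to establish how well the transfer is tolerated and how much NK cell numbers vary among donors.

**Design review.** Early weight loss is a particular concern when irradiated IL-15 transgenic mice receive mature NK cells straight from expansion on feeders with IL-15 and IL-21. Those cells are highly activated, and with some donors the mice lose substantial weight within two days as human IFN-γ rises. Withdrawing cytokines for the last two to four days of culture can prevent this.

Our graft consists of uncultured progenitors, whose NK progeny will develop inside the animals over weeks. No culture-activated NK cells are transferred, so we will use the standard transplantation procedure and analysis.

1. We will randomize mice to donor or vehicle, balancing sex, litter and starting weight. All recipients will receive the same viable cell dose promptly after preparation.
2. We will weigh animals daily for two weeks and twice weekly thereafter, applying approved humane endpoints throughout.
3. We will calculate percentage weight change as 100 × (current weight − baseline weight) / baseline weight. Comparing each group's lowest values with those of the irradiated controls will separate graft effects from conditioning effects.
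4. An analyst blinded to group will gate live, single, human CD45⁺CD3⁻CD56⁺ cells, using vehicle mice to establish background. Counting beads will give cells per microliter.
5. We will model log counts with donor, week, their interaction and sex as fixed effects, and mouse as a random effect. Counts below the quantification limit will be treated as censored.
6. The primary result will be the ratios between donors at week 12, with confidence intervals adjusted for multiple comparisons. These conclusions will apply to the four donors tested.
7. We will report every death, early removal and engraftment failure by group, and check whether their handling changes the conclusions.

An early weight dip shared by recipients and vehicle controls will be attributed to irradiation and handling in the ordinary way.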